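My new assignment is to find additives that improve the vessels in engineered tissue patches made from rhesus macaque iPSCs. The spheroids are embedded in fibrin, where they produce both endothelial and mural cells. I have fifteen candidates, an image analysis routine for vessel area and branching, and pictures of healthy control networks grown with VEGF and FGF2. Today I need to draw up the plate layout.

One medium could mislead me. In comparable stem cell cultures, supplements promote outward sprouting while barely changing the final amount of network, yet additives can act very differently with and without them.

I'll give every candidate both basal wells and wells with 50 ng/mL VEGF and 20 ng/mL FGF2, judge each against its matching vehicle, and pursue effects in either. Endothelial sheets won't count as better vessels. I can't assume this carries over to our macaque line, so I'll first check that basal networks form, and try minimal supplementation if they don't.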